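In DART-MS screening of untreated solids, even intact samples can contaminate the instrument. On a DART-Orbitrap, dried wormwood leaf held in tweezers at 350 °C suffers heat damage and sheds particles into the interface. Bare powders, hair and blood also contaminate it, and a bare tablet can crack and leave carryover comparable to its own signal. Exposing samples bare therefore risks interrupted runs, cleaning and false positives.

A folded filter-paper cone prevents visible contamination from all these samples, and visible heat damage to leaf and tablet. The paper probably traps particles and spreads heat while letting analytes through, although weaker gas flow and steadier mounting could also explain the benefit. Cones are cheap, so use them for similar samples and on other instruments too.

Fold a 7 cm disc of 80 g/m² filter paper in half twice, place the sample inside the tip and clamp the cone shut. One working setup uses a printed holder with a height stop to keep the tip on the gas axis, a 3 cm source-to-inlet gap, positive mode and helium at 3 L/min, with these settings.

| Sample | Amount | Gas (°C) | Grid (V) | Time (s) |
|---|---|---|---|---|
| Powder | 20 mg | 200 | 350 | 30 |
| Tablet | Whole | 300 | 350 | 30 |
| Dried leaf | 10 mg | 350 | 50 | 30 |
| Hair | 5 mg | 350 | 50 | 30 |
| Blood | 5 µL | 350 | 50 | 48 |

Exceeding 400 °C or one minute may damage paper and sample. Run an empty cone before and after your sample, then inspect the sample and interface. If you find carryover, residue or scorching, clean up and first try less sample or heat.

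The cone lowers background and adds no dominant ions. Leaf and tablet ions remain detectable, including some that methanol extracts miss, but expect most to lose signal-to-noise relative to bare samples, by up to about two-thirds. Drug detection in hair is not established. If an expected target is missing, check with a more sensitive method.

Use extraction and LC-MS/MS to rule out low drug levels in blood, where the cone detects a few micrograms per millilitre but mostly misses 0.1 µg/mL. Clear extracts or standards dried on mesh need no cone.

For routine screening of anything that could shed, including intact leaves and tablets, enclose the sample in a paper cone mounted with its tip on the gas axis.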